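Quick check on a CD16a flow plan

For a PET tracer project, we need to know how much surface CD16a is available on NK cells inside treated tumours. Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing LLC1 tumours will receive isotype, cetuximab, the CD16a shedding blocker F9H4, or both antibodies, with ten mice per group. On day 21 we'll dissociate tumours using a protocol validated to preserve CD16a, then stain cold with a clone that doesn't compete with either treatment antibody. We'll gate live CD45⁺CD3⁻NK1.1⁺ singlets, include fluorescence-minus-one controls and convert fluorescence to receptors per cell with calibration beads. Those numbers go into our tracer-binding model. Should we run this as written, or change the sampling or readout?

The most damaging artefact would be shedding during dissociation. F9H4 would protect its two groups while the others lost receptor in the tube, manufacturing a treatment effect. But the protocol is validated to preserve CD16a and staining is cold, so I see no case for adding inhibitors or changing the preparation. Masking by bound cetuximab or F9H4 could produce the opposite error, and the non-competing clone deals with that.

The gate is appropriate. Myeloid cells also carry human Fcγ receptors in these mice, but selecting live CD3-negative, NK1.1-positive singlets should largely exclude them. Some ILC1s will be included, which is a limitation of the conventional definition and too little reason to rebuild the panel. Fluorescence-minus-one controls establish the negative boundary, and beads supply the scale. Bivalent antibody binding makes the absolute counts approximate, as in any such calibration, without undermining the comparison between groups.

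Sampling also holds up. Treated tumours may be smaller and yield fewer NK cells, but receptor density is measured per cell and does not require complete recovery. Ten mice per group is reasonable, and day 21 describes established, treated tumours. Extra time points would answer a kinetic question that has not been asked.

That leaves the meaning of available. A non-competing clone counts surface receptors whether or not a treatment antibody occupies them. This is the receptor density a binding model normally starts from. Any competition at the tracer's own epitope belongs in that model, and nothing stated suggests such competition. An occupancy stain after digestion and washing would in any case represent weak Fc binding in the tumour poorly.

Run it as written, and enter the results in the model as total surface CD16a per NK cell at day 21. I am fairly confident that the sampling and readout will measure that quantity soundly.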